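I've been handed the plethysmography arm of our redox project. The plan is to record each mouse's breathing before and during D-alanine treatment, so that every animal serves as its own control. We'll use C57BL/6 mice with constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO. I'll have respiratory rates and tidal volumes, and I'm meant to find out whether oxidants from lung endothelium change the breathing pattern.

A baseline won't tell me which cells caused a change. This cross also expresses the enzyme in almost all nodose and lumbar dorsal root neurons, and nodose fibers help regulate breathing.

I need the same allele under Tie2-Cre (JAX 008863), with vascular activity confirmed and identical dosing. That driver leaves dorsal root neurons without detectable expression, but I can't assume the same for the nodose. I'll stain it in untreated adults for transgene, NeuN and CD31. I'm ordering the breeders now and holding any endothelial claim until I have the stain and the comparison.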